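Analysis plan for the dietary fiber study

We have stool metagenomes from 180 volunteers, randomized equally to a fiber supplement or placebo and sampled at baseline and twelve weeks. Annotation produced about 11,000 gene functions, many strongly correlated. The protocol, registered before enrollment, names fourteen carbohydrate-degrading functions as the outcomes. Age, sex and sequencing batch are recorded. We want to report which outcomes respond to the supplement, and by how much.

We considered whether this large table calls for a consensus selection procedure. When candidates are discovered by intersecting knee-point selections across splits, unstable rankings can eliminate nearly everything without reducing accuracy. Averaged Gini importance may then retain more than SHAP, although findings are inconsistent and should be checked by running both on shared splits.

Our fourteen outcomes were named before enrollment. Their inclusion depends on no ranking, so standard regression is appropriate.

For each outcome, we will regress log abundance at twelve weeks on treatment, baseline log abundance, age, sex and batch. Zeros will be replaced with half the smallest positive value for that function, with a sensitivity analysis using a different replacement. Participants will be analyzed in their assigned groups, and residuals will be inspected for poor fit.

We will apply the Holm correction to the fourteen treatment tests at a familywise level of 0.05. All fourteen effects will be published with 95% confidence intervals and adjusted p-values, whether or not they are significant, and interpreted as changes in relative abundance.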